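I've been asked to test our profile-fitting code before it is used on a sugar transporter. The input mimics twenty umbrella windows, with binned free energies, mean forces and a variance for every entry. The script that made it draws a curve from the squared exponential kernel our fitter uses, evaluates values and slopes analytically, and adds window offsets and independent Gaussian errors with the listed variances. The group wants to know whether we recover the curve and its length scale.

Can I use those variances as they stand? With real trajectories, I would infer one noise variance for histogram values and another for forces while learning the kernel. Real residuals include kernel mismatch, numerical error and unmodeled correlations, and a fit allowed only sampling noise can shorten its length scale to follow them.

Here, though, the curve comes from the very kernel we fit. The slopes are exact, and the added errors are independent with known variances. Nothing is left for extra noise to absorb, so I'll fix the noise at the supplied values.

I'll build the joint value and derivative covariance, add the listed variances to its diagonal with tiny jitter, and marginalize the window offsets. Only the amplitude and length scale need learning. Then I'll compare the prediction with the generating curve, after aligning their arbitrary zeros.

One draw could be unlucky, so I'll repeat with fresh seeds and see whether the 95% intervals cover the truth about that often. If they consistently fail, I'll check the derivative signs and offset handling first.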